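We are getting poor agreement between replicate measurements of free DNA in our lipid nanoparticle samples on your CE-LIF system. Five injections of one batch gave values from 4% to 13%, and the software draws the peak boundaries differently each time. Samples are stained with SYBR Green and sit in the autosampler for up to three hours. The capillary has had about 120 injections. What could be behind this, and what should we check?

The likeliest cause is inconsistent integration, possibly from overlapping peaks, followed by sample changes in the autosampler and capillary fouling. Check in this order:

1. Reprocess all five runs with fixed boundaries and baseline, using a free DNA standard to set the window. If they agree and the peak is resolved, lock those settings. If migration times drift, align the window to a marker.
2. Spike a sample with plasmid. Under normal polarity with pressure, it can overlap the stained particles. If so, try a neutral coating at about −10 kV and 0.6 psi to bring it out first.
3. Plot free DNA against injection order. A rise suggests leakage or dye entering particles. Stain each aliquot for a fixed time, such as 15 minutes, and keep samples cool and dark.
4. Inject plain DNA five times. Tailing or drifting times suggest lipid fouling, plausible after 120 injections. Replace the buffer, rinse as the coating allows, and change the capillary if this persists.

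If the free DNA peak is below ten times the noise, load more sample.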